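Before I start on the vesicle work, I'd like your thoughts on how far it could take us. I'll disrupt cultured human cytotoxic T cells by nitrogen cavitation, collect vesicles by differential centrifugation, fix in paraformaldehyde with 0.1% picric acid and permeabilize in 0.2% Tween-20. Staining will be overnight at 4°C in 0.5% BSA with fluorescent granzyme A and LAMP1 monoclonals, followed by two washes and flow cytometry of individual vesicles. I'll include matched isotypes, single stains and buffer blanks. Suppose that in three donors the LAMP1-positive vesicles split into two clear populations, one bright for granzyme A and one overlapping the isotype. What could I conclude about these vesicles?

My first thought is whether antibody could stick to fixed vesicles, or get trapped inside them overnight, and make ordinary lysosomes look granzyme-positive. But the matched isotype is the same size and goes through the same permeabilization, BSA and washes, so general trapping should make it bright too. You also have a useful comparison within each tube: one LAMP1-positive population sat in the granzyme antibody all night and stayed at background. Stickiness would have to be peculiar to that monoclonal and to one distinct subset of vesicles, in all three donors. That is far-fetched when these cells are known to store abundant granzyme A in LAMP1-positive granules. Your single stains cover spillover, and the blanks cover stray particles in the buffer.

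So I'd take the split as real. You could conclude that the LAMP1-positive compartment contains at least two populations: granzyme A-rich vesicles, as expected of lytic granules, and vesicles with no detectable granzyme A, consistent with conventional lysosomes or late endosomes. You could also report their proportions among the vesicles recovered from each donor.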